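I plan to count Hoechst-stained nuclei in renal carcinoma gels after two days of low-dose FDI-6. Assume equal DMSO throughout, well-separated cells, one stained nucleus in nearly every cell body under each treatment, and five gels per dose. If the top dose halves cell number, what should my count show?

Solvent toxicity needn't confuse the comparison, since your DMSO is matched.

You are detecting treated cells through a label, and that undercounts whenever harm makes the label fail. Impaired tumour T cells can be missed by receptor probes in this way, probably because they bind them too weakly. High-dose FDI-6 can itself leave about half of cells without visible nuclei, potentially unflagged by a dead-cell dye, which calls for counting stained bodies and reporting absent and fragmented nuclei.

But that error needs bodies with no visible nucleus, or with several pieces, and yours have one apiece in every condition. Segment nuclei as usual, and expect about half the vehicle count.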